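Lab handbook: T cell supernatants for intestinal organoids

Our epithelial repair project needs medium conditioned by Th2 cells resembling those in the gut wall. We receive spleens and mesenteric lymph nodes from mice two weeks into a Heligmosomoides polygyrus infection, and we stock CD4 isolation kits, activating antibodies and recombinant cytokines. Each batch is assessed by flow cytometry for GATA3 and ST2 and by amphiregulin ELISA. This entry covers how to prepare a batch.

The donors are infected, so their Th2 cells have already been primed and now need a tissue signal. Give them IL-2 and IL-33 without T cell receptor stimulation.

1. Isolate total CD4+ cells. Do not select for ST2, because few cells express it initially and many acquire it in culture.
2. Use uncoated 12-well plates, with no anti-CD3/CD28 or parasite antigen. This step matters most. Standard polarization expands GATA3+ cells with almost no ST2 or amphiregulin, and the antibodies lower both the frequency and number of ST2+ cells even when IL-33 is present.
3. Seed 1.2 mL per well at 0.5 million cells/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Keep the normal arginine, about 1.1 mM, because withdrawal impairs development.
4. Add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 on day 0. These primed cells need neither IL-4 nor anti-IFN-γ.
5. If you need more cells, add IL-25 and TSLP together at 25 ng/mL each. Neither helps alone, and the resulting cells are less well characterized.
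6. Culture for five days to let ST2+ cells accumulate, alongside IL-2-only and anti-CD3/CD28 controls.
7. Count GATA3+ST2+FOXP3− cells per well, since overall growth does not establish identity. Expect ST2 on roughly half of the IL-4-expressing cells, increased CCR8 and a KLRG1+ subset.
8. Measure amphiregulin in the supernatant. IL-2-only cells can stain for it after PMA/ionomycin but secrete essentially none in culture, so the ELISA discriminates better.
9. Give control organoids cell-free medium containing the same cytokines, because these carry over.

The cultures remain mixed, and the cells have not been shown to establish tissue residence. Support comes only from H. polygyrus, so repeat the controls if the infection changes. Do not substitute uninfected donors, whose cells barely respond.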